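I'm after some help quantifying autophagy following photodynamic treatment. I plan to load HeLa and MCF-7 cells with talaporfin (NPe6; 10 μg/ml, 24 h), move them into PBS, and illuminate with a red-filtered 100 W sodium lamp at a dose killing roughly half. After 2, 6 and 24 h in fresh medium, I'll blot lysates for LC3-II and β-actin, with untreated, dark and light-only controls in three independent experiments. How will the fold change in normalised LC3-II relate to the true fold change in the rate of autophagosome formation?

Your blot measures a pool of LC3-II, whose steady-state size is roughly its formation rate divided by its removal rate constant. Its fold change matches that of formation only if removal stays the same and the pool has had time to settle.

Talaporfin makes unchanged removal unlikely. It is taken up by endocytosis and accumulates in lysosomes over a long loading period. Singlet oxygen acts within roughly a few hundred nanometres of its source, so illumination preferentially damages the organelles that destroy LC3-II. At a dose killing half the cells, substantial loss of lysosomal acidity and integrity is expected, including in many survivors.

The rates make this a large effect. Autophagosomes normally turn over in tens of minutes to about an hour. Taking a rough LC3-II lifetime of one hour, a complete block with unchanged formation could give about three times the starting level at 2 hours and up to sevenfold at 6 hours, until LC3-I supply becomes limiting. Even halving clearance eventually doubles the signal. Those changes are as large as you would expect from real induction, and your dark and light-only controls cannot reveal the problem because their lysosomes remain intact.

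By 24 hours, detachment also means you are mainly sampling survivors, whose lysosomes may be recovering. That complicates the late point, but cannot explain away the earlier clearance problem.

Your LC3-II fold change will therefore most likely overstate the change in autophagosome formation, and could rise severalfold with formation unchanged or even reduced. At each time, compare treated and control cells with and without saturating bafilomycin A1, roughly 100 nM for the final 2 hours. Estimate formation from the LC3-II gained over that window with degradation blocked, using a sample taken at its start. High LC3-II that bafilomycin barely increases points to impaired clearance. A lysosomal acidity stain and early WIPI2 puncta would help separate damage from any accompanying induction.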